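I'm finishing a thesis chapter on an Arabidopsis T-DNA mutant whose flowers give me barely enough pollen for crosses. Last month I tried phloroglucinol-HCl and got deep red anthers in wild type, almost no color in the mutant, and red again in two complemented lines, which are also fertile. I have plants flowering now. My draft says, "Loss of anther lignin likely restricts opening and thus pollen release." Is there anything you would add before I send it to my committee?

Phloroglucinol detects mainly one minor component of lignin, its coniferaldehyde residues. Anthers can therefore lose nearly all their color while retaining lignin autofluorescence and opening normally, with pollen abortion causing the shortage. Even "likely" goes too far, and your complemented lines show only that both traits depend on the gene.

Use at least three plants each of mutant and wild type. Start with toluidine blue sections of anther stages 11 to 13, checking that the septum opens by stage 12 and the stomium by stage 13. Then Alexander-stain intact anthers. Purple grains held in closed or late-opening anthers support failed dehiscence. Shriveled green grains in normally opening anthers mean abortion.

Next, compare endothecium autofluorescence in cleared anthers at identical confocal settings (405 nm excitation, 420–530 nm emission). Test surviving pollen by DAPI staining and germination, and put wild-type pollen on mutant pistils before blaming the infertility wholly on pollen.

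If the chapter must go first, write, "Weak staining suggests altered lignin content or composition. Why little pollen is released remains undetermined."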